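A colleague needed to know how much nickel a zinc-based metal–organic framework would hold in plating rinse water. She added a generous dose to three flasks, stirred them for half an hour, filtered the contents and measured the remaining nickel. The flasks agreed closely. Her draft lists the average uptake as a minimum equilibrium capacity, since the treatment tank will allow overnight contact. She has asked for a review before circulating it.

When a sorbent transforms in solution, its early uptake is not a lower bound on equilibrium uptake. The word "minimum" is therefore unsupported until this framework's behaviour is known. Three flasks can agree on a temporary value, and generous dosing does not prevent release. With copper, ZIF-8 can end up a fifth to a quarter below its half-hour uptake. Laboratories differ on that effect, and this nickel system needs its own check.

She should relabel her figure as 30-minute uptake and repeat the test, filtering samples promptly every 5 to 15 minutes for two hours, then at 6 and 24 hours. Uptake equals the fall in concentration multiplied by solution volume and divided by starting sorbent mass.

If plotted nickel concentrations dip and then climb beyond replicate scatter, she should report the peak uptake separately and avoid pseudo-second-order parameters, since that model cannot decline. The equilibrium figure belongs where several consecutive late readings agree within error. Diffraction of fresh and used powder will show which phase that figure describes, while weighing and digesting the residue will test the nickel and zinc balances.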